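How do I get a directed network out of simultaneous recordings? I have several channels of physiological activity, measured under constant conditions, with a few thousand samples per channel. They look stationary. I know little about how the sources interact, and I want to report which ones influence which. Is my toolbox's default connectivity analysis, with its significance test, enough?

Probably not, if the default is Granger causality, the directed transfer function or partial directed coherence (PDC). With even a few nonlinear interactions, these linear measures can return a crowded, false network, including errors far from those interactions. The likely cause is that unrelated channels stand in for inputs the model cannot describe. Phase randomisation removes those relationships as well, so the test endorses them.

Here is what I would do.

1. Fit a multivariate autoregression, with order set by the Bayesian information criterion. Using its coefficient matrices A_m and sampling rate fs, calculate A(f) = I − Σ_m A_m exp(−2πifm/fs), where I is the identity. PDC from j to i equals |A_ij(f)|²/Σ_k|A_kj(f)|². Test every link against 100 or more phase-randomised surrogates.

2. Get a second opinion from partial mutual information on mixed embedding (PMIME). Allow lags spanning every credible delay. For each target, keep adding the lagged variable with the greatest conditional mutual information (MI) about its future, using nearest-neighbour estimates, until the improvement is insignificant. Score each driver as MI(future; its chosen lags | other chosen lags)/MI(future; all chosen lags). Anything above zero is a link.

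3. Compare edge counts and identities. This matters most: if PDC has many more edges and agrees poorly, suspect nonlinearity and don't salvage the plausible parts. Use PMIME for nonlinear or chaotic dynamics.

4. Ask whether coupling is restricted to certain frequencies. PMIME can do badly then, so disagreement isn't proof. PDC remains useful for linear stochastic systems, but neither is dependable when coupling is nonlinear and band-restricted. Report that as unresolved.

5. Simulate known networks with your length and spectra, using linear, quadratic and band-limited links. Tally every edge over about 100 runs. Absent edges should turn up no more often than roughly your significance level.

Don't skip that last step. The evidence rests on small simulated systems, and experience elsewhere is mixed. Nobody can give you an established density cutoff or safe amount of nonlinearity, and some real networks are dense.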